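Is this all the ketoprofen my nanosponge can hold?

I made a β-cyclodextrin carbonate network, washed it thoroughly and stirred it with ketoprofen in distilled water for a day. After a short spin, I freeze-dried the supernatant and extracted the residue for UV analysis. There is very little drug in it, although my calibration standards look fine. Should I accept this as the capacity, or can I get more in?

You can probably get more in by loading from ethanol and filtering, perhaps ten times as much. Water promotes inclusion, but it dissolves very little ketoprofen. A plentiful supply of dissolved molecules appears to count for more in a network, where drug can lodge between crosslinks as well as in cavities. Some of your product may also have gone out with the pellet.

Try a spatula tip of polymer in absolute ethanol. If it remains insoluble and manageable, dissolve 100 mg of ketoprofen in 10 mL and add 50 mg of nanosponge. Leave it stirring in the dark for two days at ambient temperature, filter, and dry the cake for roughly three days at 25 °C. It is normal for most of the drug to pass through.

Extract and calculate 100 × drug mass / carrier mass. Check against a physical mixture, because visible crystals or burst release would suggest surface drug. Support for this method is still slim, so include water and 50% ethanol, worked up alike, and choose whichever loads best.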